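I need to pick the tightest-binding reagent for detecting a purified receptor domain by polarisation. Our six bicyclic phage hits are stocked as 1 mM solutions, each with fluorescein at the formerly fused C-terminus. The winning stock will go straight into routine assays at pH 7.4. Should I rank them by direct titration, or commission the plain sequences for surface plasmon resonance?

Judging molecules with something attached can mislead, because the attachment may suppress their activity. A Toxoplasma kinase, for example, can seem irrelevant to movement when its fluorescent degradation tag, probably through bulk, has already impaired that function. Your peptides could be affected too, since fluorescein can weaken binding a hundredfold even at an end that carried phage happily.

For that to produce a wrong choice, though, you must be drawing conclusions about some other form of the molecule. You will use exactly the conjugates you test. Any penalty from the dye belongs in your ranking, because it will also be there in every routine assay.

Choose direct titration. Add increasing receptor to about 1 nM of each conjugate in your working buffer, fit the quadratic binding equation, and take the lowest Kd.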